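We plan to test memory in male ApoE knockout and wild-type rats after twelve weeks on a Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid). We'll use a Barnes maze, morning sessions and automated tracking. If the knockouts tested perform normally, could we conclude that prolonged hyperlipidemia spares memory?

Scorer bias is the usual objection, but automated tracking takes care of that. My concern is that one group must endure months of something it can barely clear. Such exposure can become lethal, and a late test then samples only the most resistant animals.

Your knockouts remove lipoproteins poorly, so normal scores might describe a few unusual survivors and falsely suggest that memory is spared. You might have none to test at all. This diet can kill an entire ApoE knockout group within two weeks, without warning, while wild-type rats manage for months. The apparent cause is pulmonary edema, probably from lipid overload.

Labs report mixed outcomes, so check your own line. Chow already makes knockouts hypercholesterolemic and may answer your question. If you need more, first give a few a milder diet for at least four weeks, inspecting breathing and activity twice daily and euthanizing any that struggle to breathe. Proceed only if they stay well, and report every loss alongside the maze scores.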